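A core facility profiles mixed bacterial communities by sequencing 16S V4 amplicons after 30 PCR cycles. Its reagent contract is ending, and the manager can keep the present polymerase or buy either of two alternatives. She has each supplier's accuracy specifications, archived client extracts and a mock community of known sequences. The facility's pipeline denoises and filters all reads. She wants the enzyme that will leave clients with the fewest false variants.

The usual approach is to buy the enzyme with the highest fidelity, but that ranks the candidates on errors the pipeline mostly removes and overlooks chimeras.

**Question 1. Why might the most accurate enzyme give the worst data?**

Fidelity describes how rarely a wrong base is incorporated. Chimeras have a different origin, in incomplete products that prime on related templates. An enzyme can therefore make fewer base errors and several times more chimeras than a rival. Denoising lowers base errors about tenfold, leaving little difference between enzymes, whereas chimera callers let many hybrids through. Chimeras are best prevented during PCR.

**Question 2. What should the manager measure?**

She should first amplify the mock and representative extracts with all three enzymes, at 30 cycles and at lower counts, recording usable yield.

Next she should compute every possible two-parent chimera of the mock references. A mock read is flagged if it is at least three bases closer to one of these than to any single reference. The chimera percentage is 100 × flagged reads / total reads. This is the crucial measurement, because no fidelity specification can supply it.

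She should then calculate base errors on the unflagged reads, both before and after denoising. Finally, she should run the routine caller on the same mock reads and find the fraction of flagged reads it detects, since a small percentage removed can mean poor detection.

**Question 3. How should she decide, and how far does the answer extend?**

She should prefer the enzyme with few chimeras, low denoised errors and enough product from real extracts. She should use as few cycles as yield allows, because both artefacts increase with cycling, and set a new quality baseline after any change. The answer covers the tested formulation, buffer, program and amplicon. Gaps between enzymes may differ in diverse client samples, and another product sharing a brand name needs its own test.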